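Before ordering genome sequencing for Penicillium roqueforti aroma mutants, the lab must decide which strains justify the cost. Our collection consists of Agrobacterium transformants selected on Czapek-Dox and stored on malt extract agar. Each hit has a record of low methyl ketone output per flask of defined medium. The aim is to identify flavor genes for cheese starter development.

Check nutrition before ranking by output. Minimal selection can admit auxotrophs, and a per-flask assay concentrates them among the lowest producers. Feeding by background hyphae or bacteria is the suspected route, but it is not established.

1. Purify each hit from one spore on malt agar and check for bacteria, because companions could conceal a requirement.
2. Wash and count the spores, since carried-over nutrients and uneven inocula distort growth.
3. Spot equal numbers on malt agar, antibiotic-free Czapek-Dox and assay medium. Keep strains apart, include the parent, and record diameter and density after a week. This is the decisive step because it shows what each strain can do unaided.
4. Give strains that need malt agar pooled, then single, amino acids, vitamins and nucleobases. Also substitute ammonium for nitrate, because assimilation defects look similar.
5. Measure dry weight and ketones with and without the rescuing supplement. If both recover, lost aroma probably reflects lost growth.
6. Record counts per class and sequence well-growing low producers first. Confirm genes by complementation, because an insertion alone does not prove causation.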